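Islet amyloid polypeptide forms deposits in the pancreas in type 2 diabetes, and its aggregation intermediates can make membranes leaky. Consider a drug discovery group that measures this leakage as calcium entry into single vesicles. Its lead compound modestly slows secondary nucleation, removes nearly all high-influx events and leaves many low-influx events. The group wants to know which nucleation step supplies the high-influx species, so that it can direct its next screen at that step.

When a compound removes more activity than its kinetic effect predicts, it may be neutralising finished oligomers. The most sensitive species can then be a primary product, and a screen against secondary nucleation would miss its source.

Origin is established separately for each influx class. Event counts are first followed through the whole reaction at several peptide concentrations. Secondary products accumulate as fibrils grow, whereas a substantial earlier rise indicates primary formation. The reaction is next seeded with about 2% fibrils, which should largely remove the lag and favour secondary products. A chemically unrelated inhibitor of secondary nucleation is then tested, with each reaction sampled at its own half-time. It should selectively deplete the secondary class. Finally, the lead compound is added to preformed aggregates to reveal any suppression after formation.

An assignment requires these observations to agree. The reasoning was developed with recombinant Aβ42 and synthetic vesicles, so high influx should not be assumed to mark primary origin in the islet peptide. The same tests must establish that afresh.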